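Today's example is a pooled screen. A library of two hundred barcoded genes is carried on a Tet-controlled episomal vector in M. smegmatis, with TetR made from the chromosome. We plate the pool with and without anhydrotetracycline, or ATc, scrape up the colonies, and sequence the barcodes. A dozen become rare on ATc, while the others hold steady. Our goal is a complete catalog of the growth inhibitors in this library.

Every cell in both arms still contains TetR. ATc need not free the promoter completely, so a steady barcode may belong to an inhibitor that never reached its effective concentration. Deeper sequencing cannot reveal it, and more inducer or less repressor may also fail.

So we make transformation itself an assay. Electroporate equal amounts of each construct into one batch of cells with no TetR, including empty vector, a known inhibitor and a no-DNA control. Send the same DNA into uninduced TetR cells to verify its quality. For each host, divide colonies per microgram by the empty-vector value, and then repeat the experiment.

What should you expect? An inhibitor usually costs you a thousandfold or more, and an innocent construct can cost tenfold. Draw a tentative line at a hundredfold and check it against your replicates, because these sizes are not established across diverse genes.

Your catalog includes everything reproducibly positive by either route. A gene that passes both tests, grows normally without TetR and retains an intact promoter and insert is negative only at the expression achieved.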